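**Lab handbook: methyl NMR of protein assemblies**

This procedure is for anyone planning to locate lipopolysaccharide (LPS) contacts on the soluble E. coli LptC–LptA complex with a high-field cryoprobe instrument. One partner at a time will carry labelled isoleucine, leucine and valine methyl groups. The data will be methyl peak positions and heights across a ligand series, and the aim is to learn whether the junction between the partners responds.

1. **Begin with purified smooth LPS, the form bearing O-antigen.** This choice matters most. It gives small, mappable shifts in this complex, while the simpler rough form can show no binding even in detergent. Laboratory-purified O157:H7 LPS works. Commercial stocks and other serotypes need checking in your own titration.

2. **Match the solutions.** Use 50 mM sodium phosphate, 150 mM NaCl, pH 8, at a fixed temperature between 25 and 45 °C. Record an LPS-free spectrum and run parallel buffer additions, since slight solution changes can mimic small shifts.

3. **Add about 0.1 mg/mL and inspect intensities.** Divide each height by its starting value now and before every later addition. This is a precaution, as some sugar- or membrane-binding proteins lose signals throughout a domain. Such loss identifies the domain only, and going lower may not bring shifts back.

4. **Increase gradually to 0.8 mg/mL if the ratios hold.** This complex also tolerates about 2 mg/mL. Do not wait for saturation or fit a Kd to total LPS. Smooth LPS still aggregates, and better dispersal does not guarantee more free monomer.

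5. **Select shifts above two standard deviations and look for neighbours in the structure.** The cutoff may be just 0.02 ppm, so clusters are more convincing than lone peaks.

6. **Compare the assembly with its separate partners.** Interface shifts can appear in the complex that neither isolated protein shows.

7. **If you want rough LPS, titrate both forms in one detergent-free buffer.** Smooth LPS has no proven advantage under matched conditions. The comparison tells you which stock works, but cannot separate dispersal from chemistry as the cause.

8. **Choose from the outcome.** Unchanged spectra call for another assay before binding is excluded. Keep rough LPS if it gives clustered, dose-dependent shifts with heights retained. If only smooth LPS does, map with it and report the surface without assigning it to lipid A or sugars.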